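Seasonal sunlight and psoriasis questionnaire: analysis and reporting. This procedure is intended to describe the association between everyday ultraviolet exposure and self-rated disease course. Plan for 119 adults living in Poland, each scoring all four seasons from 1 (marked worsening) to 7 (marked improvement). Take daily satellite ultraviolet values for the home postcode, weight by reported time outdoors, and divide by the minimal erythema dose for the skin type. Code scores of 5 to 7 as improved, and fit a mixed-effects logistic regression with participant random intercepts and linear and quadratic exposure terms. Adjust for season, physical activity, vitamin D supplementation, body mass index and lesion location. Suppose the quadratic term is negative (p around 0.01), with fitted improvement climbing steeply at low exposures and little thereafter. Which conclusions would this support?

Let's start with what our readout responds to: whether someone remembers a season as at least slightly better. Our exposure combines ambient ultraviolet, time outdoors and skin type. With season in the model, a simple contrast between bad winters and good summers is largely absorbed, so the curve draws on exposure differences beyond the calendar.

Could cutting the scale at 5 manufacture the bend? Suppose the underlying benefit rose in a straight line with dose. We would still see the probability of improvement flatten as it approached one, but the logistic link already allows for that. The log odds would stay roughly straight, and we would expect a quadratic term near zero. To produce our result, the scatter in ratings would need to be markedly skewed or to change with dose, or a sizeable group would have to be unable to improve. Nothing given points to that, and the usual cost of dichotomising is lost power. We can check with an ordinal model of the original scores. The cut does limit our wording, since a move from 5 to 7 is invisible.

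What else could give this signal if ultraviolet did nothing? People may go outside more when their skin is better, and time outdoors comes with holidays and less stress. Adjusting for season and activity removes only part of this. It could matter considerably for a causal claim, but our stated aim is to describe an association.

So we can conclude that, after adjustment, higher estimated exposure is associated with greater odds of self-reported improvement, with the steepest gains at low exposures and diminishing gains thereafter. We should show the curve with its confidence band and the distribution of exposures. It does not establish causation, a ceiling on the amount of improvement, an optimal dose or harm at high doses, since any negative quadratic eventually turns down by construction.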